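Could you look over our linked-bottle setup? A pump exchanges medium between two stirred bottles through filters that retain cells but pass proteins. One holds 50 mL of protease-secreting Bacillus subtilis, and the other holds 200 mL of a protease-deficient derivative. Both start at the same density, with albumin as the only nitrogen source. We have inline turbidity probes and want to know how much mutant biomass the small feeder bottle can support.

It may support almost none, and the feeder itself may stall. Only the secretors pay for protease, while the mutants probably drain the nutrients they need to multiply. Filters do not prevent that.

Treat the loop as one culture. The non-producer fraction is f = DnVn / (DnVn + DpVp), where D is density, V is volume, and n and p mark non-producers and producers. Yours is 200/250 = 0.8, enough to leave both Bacillus strains without measurable growth on protein. Exchange the strains between bottles, giving 0.2, and both should grow.

Then keep the plumbing fixed and adjust inocula to give fractions of 0.1, 0.2, 0.5 and 0.8 at several albumin concentrations. Include a run with sterile medium opposite the producers to test dilution, and one on glutamate, where both strains should grow. Sum biomass across both bottles.

Pumping may shift the threshold, and findings differ between labs: in other organisms, mixtures can match or beat pure producers. Let every turbidity trace level off before comparing yields.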